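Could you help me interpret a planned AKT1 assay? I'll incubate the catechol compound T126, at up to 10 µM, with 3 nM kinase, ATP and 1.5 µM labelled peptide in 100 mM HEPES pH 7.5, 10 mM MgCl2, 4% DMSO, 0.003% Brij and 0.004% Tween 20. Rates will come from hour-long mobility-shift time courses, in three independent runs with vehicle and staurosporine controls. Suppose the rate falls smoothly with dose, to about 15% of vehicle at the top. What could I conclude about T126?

Let's start with what we measure. The chip separates peptide from phosphopeptide, so a slower rise in product fraction means slower phosphorylation. The question is whether T126 could cause that without acting on the kinase.

Catechols bind metals, and the kinase needs MgATP, so we might suspect magnesium depletion. But we have 10 mM magnesium against at most 10 µM compound. Even if every molecule captured one ion, we would lose 0.1% of the pool, whereas an 85% fall in rate would require removing most of it. We can cross that off.

Next, we might worry about colloidal aggregates that trap our 3 nM enzyme. To explain the curve, they would have to form at low micromolar concentrations despite two detergents and 4% DMSO. That is possible, but it isn't the likely explanation, particularly if the slope is near one.

Finally, a catechol can oxidise at pH 7.5 to a quinone that reacts with cysteines, and our buffer lists no reductant. This would still be a real loss of AKT1 activity, but it would change how we describe the mechanism. Our time courses help here, because gradual inactivation would make the treated curves flatten relative to vehicle, while steady rates would argue against it. A very fast reaction could escape that check, so we would need recovery of activity after dilution before calling the inhibition reversible.

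With normal controls, we can conclude that T126 inhibits AKT1 peptide phosphorylation dose-dependently under these conditions, by about 85% at 10 µM. Assuming a slope of one and eventual full inhibition, the IC50 is roughly 2 µM, though we should report the fitted value alongside the ATP concentration. Binding site, reversibility, selectivity and activity in cells remain questions for further experiments.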